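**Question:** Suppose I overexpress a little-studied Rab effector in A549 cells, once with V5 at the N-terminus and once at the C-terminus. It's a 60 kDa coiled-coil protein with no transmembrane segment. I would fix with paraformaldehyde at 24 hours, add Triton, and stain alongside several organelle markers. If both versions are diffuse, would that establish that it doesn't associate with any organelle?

**Best answer:** Your two experiments have something in common: each fixes an oversupply of a protein that could only be a visitor to membranes. Docking sites are limited, the surplus stays in solution, and fixation turns it into a lasting fog over any sites that are occupied.

Agreement between the tags therefore can't rule out a hidden pool, and you might label an organelle-associated effector as purely cytosolic. Rab12 illustrates the danger. Overexpressed in HeLa, it can appear diffuse with either end tagged, yet show up on the Golgi when the cytosol is washed away before fixation. That outcome isn't consistent across labs, and your protein may really be soluble, so test it.

Take live cells through two washes in cold acetate buffer, 5 minutes on ice with 40 µg/mL digitonin, and another wash. Digitonin preferentially opens the cholesterol-rich cell surface, letting soluble protein escape. Next give 5 minutes in fivefold buffer, wash at normal strength and fix. Because salt may pull an effector off its partner, keep a duplicate in normal-strength buffer throughout.

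Add unextracted, untransfected and soluble-GFP coverslips. Adjust the digitonin until cytoplasmic GFP is lost without deforming the organelles, and then see whether any remaining V5 follows one of your markers.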